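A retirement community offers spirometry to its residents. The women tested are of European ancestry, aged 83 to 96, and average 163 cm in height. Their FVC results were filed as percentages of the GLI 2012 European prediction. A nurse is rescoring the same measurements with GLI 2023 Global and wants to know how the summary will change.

1. Which way will the mean move?

It will fall. At average height, the Global prediction overtakes the European one at about 78 in women, compared with 91 in men.

2. Why doesn't pooling guarantee an intermediate prediction?

Global was fitted afresh with group weights that ignored age. Europeans, whose volumes are largest, dominate its oldest data, which probably flattened the decline, although this explanation is unconfirmed.

3. How should she quantify the change?

She should evaluate both equations for every resident, multiply each filed percentage by old prediction / new prediction, and compare the means.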